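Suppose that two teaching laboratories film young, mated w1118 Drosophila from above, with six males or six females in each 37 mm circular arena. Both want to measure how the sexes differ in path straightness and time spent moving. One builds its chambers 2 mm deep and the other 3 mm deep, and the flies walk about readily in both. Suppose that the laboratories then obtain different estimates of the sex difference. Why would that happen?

Ceiling height changes walking, and changes it unequally. Under 2 mm, flies walk less straight and spend more time moving centrally than under 3 mm. Relative to normal variation, locomotion shifts roughly one and a half times as much in females. Their larger bodies might explain this, but the sexes could respond differently regardless of size.

Use 3 mm for both sexes. Average each single-sex video into one observation, which largely tolerates identity swaps during overlaps. Because whole-arena means can hide changes in males, report the outer 3 mm and the centre separately.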